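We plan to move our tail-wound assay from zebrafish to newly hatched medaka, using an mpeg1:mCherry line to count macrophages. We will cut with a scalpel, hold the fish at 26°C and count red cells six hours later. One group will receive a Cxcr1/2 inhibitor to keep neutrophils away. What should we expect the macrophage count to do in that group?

Your definition of a macrophage rests on one promoter, carried into another species. Promoters often turn out to label lineages that their first users never examined. A mouse Cdh5-Cre line meant for blood vessel lining, for instance, also marks sensory neurons, probably through brief activity in the embryo.

If some medaka neutrophils are red, blocking their arrival should lower your count even with macrophages untouched, and you might infer that macrophages need neutrophils to lead them in.

For medaka that is only a suspicion. In larval zebrafish, however, mpeg1:mCherry (gl23) does label some neutrophils: with mpx:GFP (i114), about one labelled cell in seven at six-hour tail wounds has both colours. The share varies with the lines, so measure your own. Add a green neutrophil reporter, set thresholds on single-colour siblings, and film briefly to see whether evenly double-labelled cells are fast and round, like neutrophils. If so, score them as neutrophils, and judge the inhibitor's effect on macrophages from red-only cells.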